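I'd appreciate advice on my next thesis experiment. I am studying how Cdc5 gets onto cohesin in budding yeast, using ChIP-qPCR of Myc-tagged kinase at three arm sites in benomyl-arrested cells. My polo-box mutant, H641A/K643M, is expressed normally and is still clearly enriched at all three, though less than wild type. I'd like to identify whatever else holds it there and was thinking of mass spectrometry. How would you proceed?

Hold off on the mass spectrometry, because the polo-box itself is probably still holding it there. Your substitutions remove the phosphate pincer but leave the peptide-binding cleft, and that allele ordinarily keeps half or somewhat more of the signal at cohesin.

First, make W517F/V518A/L530A to disrupt the cleft. Adding W517F to your existing construct also works. Use the native promoter and carry a repressible wild-type CDC5, since the triple cleft mutant cannot keep cells growing. Block in G1, turn off the wild-type gene for about 30 minutes, and release into benomyl with it still off.

Next, confirm equal expression and repeat your ChIP, computing (mutant − untagged)/(wild type − untagged) from ChIP/input at each site. I expect values near zero.

Finally, guard against a folding artifact by testing wild-type Cdc5 with Scc1 whose serines 183, 194, 195, 219 and 220 are all alanine. Check that this Scc1 still loads onto chromosomes. A search for another recruiter becomes worthwhile only if substantial arm signal survives the cleft mutation.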